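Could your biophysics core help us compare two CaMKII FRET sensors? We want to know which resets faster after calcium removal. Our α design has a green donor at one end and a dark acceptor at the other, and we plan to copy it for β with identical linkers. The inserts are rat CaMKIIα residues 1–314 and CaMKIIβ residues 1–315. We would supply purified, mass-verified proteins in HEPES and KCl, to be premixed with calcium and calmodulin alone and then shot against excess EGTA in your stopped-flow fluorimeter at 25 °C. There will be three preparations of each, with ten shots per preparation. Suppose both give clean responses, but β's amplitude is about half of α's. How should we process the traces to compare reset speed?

These constructs contain the kinase domain and regulatory segment but lack the hub, so they should be monomeric and comparably truncated. The premix contains no ATP, which rules out autophosphorylation and the calmodulin trapping it causes. Reset here means calcium loss, calmodulin release and reclosure of a nucleotide-free sensor.

EGTA releases protons as it binds calcium, and green fluorescent donors can dim as pH falls. With a dark acceptor there is no second channel to reveal that. However, adequate HEPES and pH-matched syringes should keep the shift small, and both sensors share the donor. EGTA also captures calcium relatively slowly, but in large excess it should outpace the expected reset. Chloride can quench some fluorescent proteins, though matched KCl prevents a jump. Mixing dilutes the sample within the dead time, so that only changes the starting level.

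The smaller β amplitude could reflect different fluorophore geometry, incomplete acceptor maturation or a smaller responding fraction. Identical linkers and correct masses don't guarantee equal FRET changes. None of these necessarily alters a first-order rate constant, although each would make raw slopes misleading. Half the amplitude mainly costs precision. Calmodulin's two lobes release calcium at different rates, so a lag or second phase would be plausible.

I would average the ten shots within each preparation and fit the donor signal to an exponential with free amplitude and endpoint, adding a second phase for both sensors only if the residuals demand it. I would scale each curve to its own fitted total change and compare half-recovery times, treating the three preparations as the replicates and reporting amplitudes separately. My one control would be to shoot each calcium-containing sensor without calmodulin against the same EGTA, expecting a flat trace. I am confident that this compares the sensors' reset speeds fairly, although three preparations may not resolve a small difference.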